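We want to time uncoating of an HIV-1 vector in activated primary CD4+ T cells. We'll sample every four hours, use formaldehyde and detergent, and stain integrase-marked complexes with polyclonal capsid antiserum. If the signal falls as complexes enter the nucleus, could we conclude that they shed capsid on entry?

Your target changes surroundings just when you expect it to disappear, and becoming covered lowers a signal much as leaving does. Aggregated proteins can appear to lack their lipid anchor in detergent tests, probably because it is buried.

Nuclear capsids acquire a coat of host CPSF6 that blocks antibodies, so you'd see that fall even without shedding.

Your cells need both PF74, to displace CPSF6, and methanol, although either suffices in HeLa-derived cells. Use 15 µM PF74 for 2 hours, then formaldehyde, then ice-cold methanol for 10 minutes. Validate this in each cell type, minimise the pulse, and compare nuclear spot counts with DMSO controls. Restored brightness would show retained protein, but not intact capsids. PF74 can itself open and move them, so examine integrity, DNA exposure and location without it.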